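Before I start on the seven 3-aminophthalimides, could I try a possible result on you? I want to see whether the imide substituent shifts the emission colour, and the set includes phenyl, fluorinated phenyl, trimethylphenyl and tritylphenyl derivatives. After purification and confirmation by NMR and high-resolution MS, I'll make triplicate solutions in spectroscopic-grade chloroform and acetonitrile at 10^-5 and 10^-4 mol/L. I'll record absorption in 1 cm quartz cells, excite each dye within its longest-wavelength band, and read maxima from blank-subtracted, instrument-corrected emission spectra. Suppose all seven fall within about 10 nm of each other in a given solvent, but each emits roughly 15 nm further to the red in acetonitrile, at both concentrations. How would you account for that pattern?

A dissolved 3-aminophthalimide should wait unchanged in either clean solvent, with its amino group hydrogen-bonded to the neighbouring carbonyl. On absorbing a photon, it shifts electron density from that amino group towards the carbonyls. It sheds excess vibrational energy and the solvent reorganises within picoseconds, well before emission over nanoseconds.

Different excitation wavelengths could bias the comparison if they selected different emitters. That would require a substantial fluorescent impurity or distinct forms that fail to equilibrate before emitting. Purified dyes excited within their lowest band in fluid solvents should reach the same relaxed state wherever that band is excited, and accidental selection is very unlikely to produce the same shift seven times.

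The molecule might also aggregate, or its photon might be reabsorbed. Both effects would grow with concentration, yet the pattern survives a tenfold change. Absorbance of roughly 0.5 in the stronger solutions would attenuate excitation, but the large Stokes shift leaves little scope for moving the emission peak.

The pattern is therefore best read as modest positive solvatochromism of a shared aminophthalimide fluorophore. More polar acetonitrile stabilises its charge-transfer excited state more than its ground state, lowering the emission energy by roughly 700 cm⁻¹ for a band near 460 nm. The N-aryl groups twist out of the imide plane and attach at a nitrogen that contributes little to the transition, so fluorination or added bulk barely changes the gap. Within this series, the imide substituent has little effect on solution emission colour, although brightness may still differ.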